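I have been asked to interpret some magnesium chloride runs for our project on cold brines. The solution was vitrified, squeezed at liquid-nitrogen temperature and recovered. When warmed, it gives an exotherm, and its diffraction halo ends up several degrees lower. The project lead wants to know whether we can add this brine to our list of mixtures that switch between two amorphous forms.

I cannot list it yet, because a compressed brine could release heat and expand just by relaxing. I will scan a pressure-annealed portion through the exotherm, short of crystallization, then anneal, cool and rescan. My main question is whether the dense state keeps its own lower glass transition, which would support polyamorphism. If both states share one large transition resembling concentrated brine's, I will favor relaxation. The rescan alone cannot tell me. Evidence from other labs is mixed, so I will check for a halo jump or drift at 2 K intervals and require agreement.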